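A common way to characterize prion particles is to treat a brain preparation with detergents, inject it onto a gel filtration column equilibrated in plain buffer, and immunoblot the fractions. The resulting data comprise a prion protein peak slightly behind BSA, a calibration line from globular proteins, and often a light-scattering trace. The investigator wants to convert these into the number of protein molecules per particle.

An elution volume reflects both the pore space a particle enters and any time it spends bound. Calibration assumes no binding. Suppose instead that a large prion adsorbs after outrunning the injected detergent, and is released when micelles of about 70 kDa catch up. It will emerge near BSA whatever its mass. Those micelles can outnumber protein particles ten thousandfold and dominate scattering too. Their concentration is (total detergent − critical micelle concentration) / aggregation number.

It follows that the deciding measurement must dispense with the matrix. Run the load and peak fraction on sucrose or iodixanol velocity gradients beside monomer and size standards, including one gradient with detergent. Match sample density to the gradient's top to prevent reaggregation at an interface. True small oligomers remain high.

The supporting steps follow from the same model.

1. Because position may mislead, assay from before the void until well past the micelles, labeling by volume only.
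2. Because micelles scatter, inject matched detergent alone. A peak it reproduces cannot be assigned to protein.
3. Because detergent should limit binding, rerun with it in the buffer. Earlier elution suggests adsorption and need not mean reassembly.
4. Because large particles should be retained, assay before and after 300 kDa ultrafiltration, remembering that membranes also adsorb protein.
5. Because heavier particles generally settle faster, spin samples and standards without gradients at several forces for a fixed time. Find the force giving a top-to-bottom supernatant concentration ratio of 0.5, fit log mass against log force for the standards, and extrapolate. Elongation and lipid probably bias this low.

Where methods conflict, report the sedimentation bound with source, stage and standards. Protease-resistant late-disease particles are mostly hundreds of kilodaltons to megadaltons, whereas small oligomers can predominate early or after in vitro amplification. The release mechanism is inferred from rodent prions, and laboratories disagree, so test each preparation.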